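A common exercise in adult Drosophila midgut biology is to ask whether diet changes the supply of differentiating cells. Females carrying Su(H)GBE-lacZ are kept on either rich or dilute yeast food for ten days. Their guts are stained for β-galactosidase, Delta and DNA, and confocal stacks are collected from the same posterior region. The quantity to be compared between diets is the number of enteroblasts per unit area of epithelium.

Reporter choice becomes a problem when an experiment must measure the low baseline Notch activity of intestinal stem cells. Su(H)GBE-lacZ misses that activity, so such work needs E(spl)mβ-lacZ, checked against Notch RNAi. Here, however, the measurement is an enteroblast count. Enteroblasts activate Notch strongly, and Su(H)GBE-lacZ identifies them well, so the existing stacks are suitable. Count the small, β-galactosidase-positive, Delta-negative cells using the same criteria for both diets. Divide by the epithelial area imaged, and compare the groups with each gut as one replicate.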